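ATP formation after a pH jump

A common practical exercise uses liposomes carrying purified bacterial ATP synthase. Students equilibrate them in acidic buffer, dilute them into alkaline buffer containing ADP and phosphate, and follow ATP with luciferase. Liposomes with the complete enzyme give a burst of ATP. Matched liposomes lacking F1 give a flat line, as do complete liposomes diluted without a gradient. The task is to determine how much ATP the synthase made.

Subtract the ATP change in the liposomes lacking F1 from that in the complete liposomes, and assign the difference to the synthase. Calibrate the signal with ATP standards in the final buffer.

Such a subtraction can mislead in starved whole cells, where deleting F1 may also weaken substrate-level ATP production. There, both F1 and FO deletions need a glucose test before either serves as background. These liposomes, however, contain purified enzyme and have no metabolism to impair. Glucose would test nothing, and the flat line is a valid blank.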